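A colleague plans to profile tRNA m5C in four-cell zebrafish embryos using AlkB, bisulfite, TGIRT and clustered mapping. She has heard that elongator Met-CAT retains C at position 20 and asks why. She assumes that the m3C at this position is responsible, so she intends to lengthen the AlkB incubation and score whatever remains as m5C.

She should expect the retention, but its source is unresolved. Met-CAT does carry m3C20, yet AlkB erases that signature, making it a less likely cause.

The cluster pools C20 and U20 members, and misread U20 transcripts are the likely explanation. Even without bisulfite, several zebrafish clusters show misincorporation around position 20 that survives AlkB. A modified uridine, probably acp3U, is suspected. TGIRT often inserts G at such sites, so the read shows C. Incomplete conversion and true m5C remain possible, and surviving extra AlkB would not distinguish these explanations.

She should list each expressed member's base and withhold both the m5C call and any dilution correction. With untreated and AlkB-only aliquots as controls, she can try separating members by differences that survive conversion, excluding position 20 and all C/T differences.

If U20 members show C without bisulfite and are its only source afterwards, she reports an artefact. If C20 members retain C amid converted neighbours, she checks for leftover m3C and validates independently. Inseparable members mean reporting unresolved retention.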